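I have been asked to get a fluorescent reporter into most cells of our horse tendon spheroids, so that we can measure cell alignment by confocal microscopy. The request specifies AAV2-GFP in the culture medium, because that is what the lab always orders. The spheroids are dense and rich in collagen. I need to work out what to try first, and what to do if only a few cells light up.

The usual response to a dim spheroid is to loosen its matrix or cut it open, but that assumes my vector works on the cells once it gets there. I have no grounds for that assumption, since we chose AAV2 by habit.

Human stem-cell-derived kidney cultures show how this goes wrong. AAV2 labels their organoids weakly, and it labels only about a tenth of the cells even in a monolayer, where the same dose of AAV6 labels nearly all. If receptor use is behind that difference, digesting collagen would do little for a similar mismatch in my cells. Horse tendon may favour another capsid, so I should test before buying much.

I will set up a few intact spheroids each with AAV2, AAV6 or no vector, matching the GFP cassette and genomes per cell. I will check fluorescence and health at 72 hours and about a week, and section some to see the centres. If AAV6 clearly labels more tendon cells and leaves them healthy, I will switch. The collagenase stays in the freezer until I have that answer.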